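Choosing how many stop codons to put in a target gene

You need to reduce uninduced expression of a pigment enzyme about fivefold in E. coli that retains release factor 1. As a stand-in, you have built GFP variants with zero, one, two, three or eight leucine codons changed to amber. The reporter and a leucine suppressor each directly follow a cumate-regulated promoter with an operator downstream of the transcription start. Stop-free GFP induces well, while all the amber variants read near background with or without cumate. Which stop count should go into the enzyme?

Most people would pick one stop, since it already seems to eliminate leak. But a variant that never turns on says little about switching. Suspect the suppressor: its transcript starts with operator RNA, and this extension can abolish function. RNase P cannot be counted on to remove it. Repair the tRNA before choosing a number.

1. Preserve the operator's position and add a hammerhead ribozyme after it in the tRNA cassette.
2. Fuse the mature tRNA so that the ribozyme cuts immediately ahead of its first nucleotide, without a spacer or scar. The ribozyme's 5′ arm should base-pair with the tRNA's first several bases.
3. Supply a processable 3′ trailer and a terminator.
4. Using the one-stop reporter, compare active, catalytically dead and absent ribozymes, each with and without cumate. Check the reporter with a constitutive suppressor. Continue only once induction works, because this repair is not established for every promoter, and the alternative of a native leader is untested.
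5. Repeat the stop series, keeping both reporter and tRNA under the same regulator. Controlling the tRNA alone can give a weak switch. Record fluorescence per optical density.
6. Calculate leak reduction as the stop-free control's uninduced signal divided by the variant's uninduced signal. Calculate retention as the variant's induced signal divided by the control's induced signal.
7. Take the fewest stops that reach your fivefold target, check that retention is acceptable, and confirm the choice with the enzyme.

As a rough guide borrowed from lactate regulation, expect one to three amber stops in this kind of host to lower leak severalfold and cost about half the signal. Many more stops can tighten control greatly but sacrifice most of the output. If uninduced readings match reporter-free cells, you will need a more sensitive assay to distinguish the tighter variants.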